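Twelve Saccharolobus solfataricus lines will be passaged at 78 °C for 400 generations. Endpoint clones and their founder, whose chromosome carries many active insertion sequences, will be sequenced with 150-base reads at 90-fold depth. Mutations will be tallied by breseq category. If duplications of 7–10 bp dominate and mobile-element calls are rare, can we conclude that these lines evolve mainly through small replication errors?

Differences inherited from the laboratory stock need not concern us, since sequencing the founder lets you subtract them.

The tally, however, asks short reads to describe events that may involve long, repeated DNA. Reads from inside a new copy fit the old copies equally well, which is probably why software sometimes reports only the change at the boundary. Here that change would be the few target bases that many elements duplicate on entry. Transposition would be undercounted, and replication errors would get the credit.

In Halobacterium, breseq can reduce a whole insertion to an entry such as "(8 bp)1→2", naming no element. That is grounds for suspicion in your organism, so add these steps before concluding anything.

1. Flag every short sequence going from one copy to two. Provisionally count it as a kilobase-scale insertion if its length matches a Saccharolobus element's target duplication or recurs at unrelated loci.
2. Examine clipped reads and mates. An insertion should lead from the two flanks into opposite ends of an element, whereas a tandem duplication should fit within one read, with unique sequence on both sides.
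3. Amplify representatives of each length beside the founder, using unique flanking primers and extension for several kilobases. Retain as small duplications those whose products barely shift.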